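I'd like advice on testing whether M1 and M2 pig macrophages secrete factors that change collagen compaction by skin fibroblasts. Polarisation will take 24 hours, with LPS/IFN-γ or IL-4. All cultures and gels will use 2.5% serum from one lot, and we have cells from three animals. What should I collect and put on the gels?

Serum may mask compaction effects, but yours is low and uniform.

Think instead about when a freshly provoked cell does its work. If its output peaks and recedes, a delayed sample underestimates it. Bone researchers meet this when mineralised gels, implanted under mouse skin without a bone-inducing protein, show mineral early on but can lose it within weeks.

The customary washout at 24 hours could cost you your signal too. In THP-1 cultures it removes the opening M1 cytokine burst, making the subsets seem interchangeable. Pig cells need checking.

Keep the 0–24 hour medium and a subsequent agent-free collection, and run a cytokine panel including TNF-α, IL-1β and IL-18. Should the differences prove brief, give the gels recombinant pig factors at the early concentrations, omitting the agents, since LPS/IFN-γ changes compaction directly. Validate each cocktail by adding the agents back, which should reproduce the early medium's effect.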